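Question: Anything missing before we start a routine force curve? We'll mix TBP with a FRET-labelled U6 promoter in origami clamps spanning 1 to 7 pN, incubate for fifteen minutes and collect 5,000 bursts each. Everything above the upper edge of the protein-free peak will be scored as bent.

Best answer: Your cutoff comes from a blank containing the rig but no reactant. Such blanks are blind to events that require both, so all of those get booked as product.

In origami clamps, protein can bring an unexplained population near E = 0.4–0.5. If it forms a share m of events, counting it raises the true bent fraction f by m(1 − f). The weakly bending end rises most, and your curve comes out too flat.

Add the same labelled promoter without origami, plus a cut-spring clamp, each with and without TBP under the same conditions. The duplex shows where real bending lies, which may itself be near 0.4. If extra density is absent there but steady on all clamps, replace the cutoff with three Gaussians, fix the background's area, and compute f from the other two. If it appears on duplex or tracks force, investigate before fixing anything.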